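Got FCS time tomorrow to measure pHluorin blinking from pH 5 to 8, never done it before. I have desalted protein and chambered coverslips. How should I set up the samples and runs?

Dilute the protein to about 10 nM in buffers spaced half a pH unit apart. A mix of 10 mM citrate and 10 mM phosphate with 100 to 150 mM NaCl covers your range. Keep the buffer concentration fixed, because it affects the proton exchange rate. Coat the wells with 1 mg/mL BSA for 20 minutes and rinse, and spin the protein stock for 10 minutes to remove aggregates.

Use 488 nm excitation, a water objective and a pinhole of one Airy unit, focused about 20 µm above the glass. Set the correction collar and calibrate the volume with Alexa 488. If possible, cross-correlate two detectors to remove afterpulsing.

Begin at pH 8 with a short power series, roughly 2 to 20 µW, and choose a power below where the apparent diffusion time starts falling. Record ten 10-second runs per well plus a buffer blank, discarding runs with spikes. Ecliptic pHluorin becomes very dim below pH 6, so allow more protein and longer runs there, and dilute just before measuring.

Fit diffusion plus one or two dark-state terms, sharing the diffusion time across pH because blinking can overlap it. Protonation typically appears at tens to hundreds of microseconds. Before leaving, repeat two pH values at another power to distinguish it from light-driven flicker.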